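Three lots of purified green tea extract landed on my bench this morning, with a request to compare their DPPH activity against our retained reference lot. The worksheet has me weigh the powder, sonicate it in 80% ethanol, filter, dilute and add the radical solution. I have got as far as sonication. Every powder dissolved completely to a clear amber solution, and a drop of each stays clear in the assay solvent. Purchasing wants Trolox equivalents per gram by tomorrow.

Before carrying on, I should consider whether anything I want to measure will be left on the filter. That can happen with turbid plant extracts, where sonication leaves some reactive material attached to fine debris. For ground tea leaves, I would consider keeping the debris through the reaction and filtering afterwards. These powders have dissolved entirely, so there are no particles to carry activity away. I will follow the worksheet.

I will filter the stocks, prepare dilutions and add DPPH to samples, Trolox standards and a solvent control. All will stand in the dark for the same prescribed time before I read them at 517 nm. Sample blanks without DPPH will account for the amber colour.

I will plot the fall in absorbance against Trolox concentration and convert each sample using (fall − intercept) / slope. Multiplying by the dilution factor and stock volume, then dividing by the powder mass, gives equivalents per gram. Purchasing will get each lot's mean and spread alongside those of the reference.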